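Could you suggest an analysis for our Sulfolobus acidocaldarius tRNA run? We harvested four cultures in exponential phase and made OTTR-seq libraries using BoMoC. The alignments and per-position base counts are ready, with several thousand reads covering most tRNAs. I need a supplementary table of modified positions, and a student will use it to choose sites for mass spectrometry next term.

I recommend building the main table from significant sites with misincorporation above 10% at G or C and above 5% at A or U. A flat 5% rule would send your student after many G and C positions that probably carry nothing. Those bases have a higher background, and with thousands of reads their noisier sites pass even base-specific tests. Agreement among four cultures offers little protection, since all four share the same systematic errors.

1. Restrict the counts to mature tRNA reads. Record coverage n, mismatches k and the rate k/n for each position in each library.
2. Estimate four background values per library, one for each reference base, using the 75th percentile of that base's rates.
3. With the appropriate background as t, obtain p = BetaCDF(t; k + 1, n − k + 1). Correct by Benjamini–Hochberg and retain adjusted values under 0.05.
4. Apply the two rate cutoffs above to define your high-confidence set.
5. Give the remaining significant sites their own sheet, marked moderate-confidence. It will contain false positives alongside real but faint signals, so your student should start with the main table.
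6. Clear out shadows that recur beside strong modifications or inside short repeats, using well-mapped tRNAs as your guide. Do not delete neighbors automatically, as m¹I57 and m¹A58 can occur together.

Before handing it over, graph the rates logarithmically for each base, with known modifications in a separate color. The cutoffs were picked empirically and their error rate has not been independently measured, so increase one if it leaves much of the background above it. Make sure the expected strong signals at G26, G37 and position 57 survive.

In the table, describe G calls at positions 6 and 26 simply as "modified G" until their chemistry is established. Add a footnote that unlisted positions may still carry pseudouridine, dihydrouridine or ribose methylation.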